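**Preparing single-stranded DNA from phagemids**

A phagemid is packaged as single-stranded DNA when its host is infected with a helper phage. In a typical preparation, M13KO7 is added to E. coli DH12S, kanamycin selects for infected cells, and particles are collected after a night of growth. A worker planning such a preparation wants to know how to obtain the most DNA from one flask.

Overnight growth does not compensate for a sparse start. Infection at OD600 0.05–0.1 yields several-fold less than infection near 0.6, and diluting infected cells can abolish production. The helper may replicate too poorly to sustain output, or sparse cultures may withstand infection and selection less well. Infect at the final volume near 0.6 with 3–5 helper particles per cell, since more adds nothing, and incubate without dilution. As outcomes vary among laboratories, first compare ssDNA from small sparse, dense and diluted cultures, and adopt the most productive condition.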